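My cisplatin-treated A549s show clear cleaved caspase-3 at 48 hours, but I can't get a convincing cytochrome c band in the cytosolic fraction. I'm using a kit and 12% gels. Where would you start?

I'd start with an earlier harvest. Cytochrome c release precedes caspase-3 cleavage, and by 48 hours the responding cells have often detached or become leaky. Try 16, 24 and 36 hours, and pool the floaters with the attached cells. Adding 20 µM Q-VD-OPh with the cisplatin helps keep them intact without blocking intrinsic release.

Next, check the blot by running whole-cell lysate and the mitochondrial fraction beside the cytosol. If those are weak too, detection is the problem. At about 12 kDa, cytochrome c runs near the front of a 12% gel and can pass through the membrane. Use a 15% gel, 0.2 µm PVDF and 20% methanol, transfer for about 45 minutes at 100 V, and load 20 to 30 µg.

If the mitochondrial band is strong but cytosolic GAPDH or tubulin is weak, the kit isn't opening enough cells. Try about 200 µg/mL digitonin for five minutes on ice, using 100 µL per million fresh cells and titrating until COX IV and, in untreated cells, cytochrome c stay in the pellet. Include around 80 mM KCl, because released cytochrome c sticks to membranes in low salt.

Should the band stay faint, only a minority of cells may be releasing at any one time. Immunofluorescence for cytochrome c and TOM20 will let you count them directly.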